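When you use 16S rRNA to look for host-specific clades of *Endozoicomonas*, a single tree overstates what you know. Even with near-full-length sequences of one gene copy type, expect likelihood, parsimony and Bayesian trees of hundreds of sequences to disagree, pair by pair, on about two-thirds of their splits. Their consensus is largely unresolved, yet several host-specific clades survive all three methods. The cause of the disagreement is unknown.

These bacteria can also carry divergent 16S copies (paralogs) within one genome. Expect about a third of database sequences to fall outside the dominant type, though not all of those are necessarily paralogs. Mixing types could make sequences group by copy instead of by organism. Keeping one type is a workable precaution, but its benefit isn't established, and it leaves the tree largely unresolved.

1. Classify both new and reference sequences by copy type. As a first approach, look for diagnostic differences between copies from the same genome or isolate.

2. Keep the dominant type, and count what each host loses.

3. Realign, including references from other hosts. References of at least 1,400 bases, MAFFT Q-INS-i, and *Hahella* and *Zooshikella* as outgroups are workable choices.

4. Infer likelihood, parsimony and Bayesian trees from the same alignment. GTR with gamma rates is a workable likelihood model, and 1,000 bootstraps work for likelihood and parsimony. Check Bayesian convergence.

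5. Compare the trees by relative Robinson-Foulds distance, the fraction of splits they don't share. Then build a strict consensus, which keeps only the clades found in all three.

6. Assign short sequences afterward, first removing other copy types. A naive Bayesian classifier with an 80% confidence threshold is workable. In ascidians, expect many sequences, and in some hosts most, not to be assigned to the ascidian clade. They may be other lineages or simply too uninformative, so don't assume that a host carries only that clade.

These patterns hold for the dominant copy type of *Endozoicomonas* from marine hosts. Other genera and smaller datasets remain open, so run the comparison there too. Whether surviving clades match genome trees isn't established. Don't count on 16S to resolve specificity to a host species; if it fails, genomes are the first thing to try.

Report a clade as specific to a host group, such as ascidians, if it survives the strict consensus and its members come from that group alone, spanning several host species and sites. If it doesn't survive, call it unresolved.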